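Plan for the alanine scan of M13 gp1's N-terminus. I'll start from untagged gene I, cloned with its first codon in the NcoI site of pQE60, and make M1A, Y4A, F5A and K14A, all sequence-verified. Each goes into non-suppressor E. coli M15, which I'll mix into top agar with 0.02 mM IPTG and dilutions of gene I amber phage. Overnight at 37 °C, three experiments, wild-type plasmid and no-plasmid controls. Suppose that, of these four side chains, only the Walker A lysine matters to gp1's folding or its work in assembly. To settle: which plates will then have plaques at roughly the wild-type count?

A plaque tells me that the plasmid supplied enough working gp1 for repeated rounds of phage release. Missing protein and inactive protein look the same, so I need to ask whether each mutant gets made.

Y4A and F5A could alter translation initiation or turnover. However, they keep the start codon and ribosome-binding site, fold normally by assumption, and would need a large drop in expression to lose plaques. I doubt that will happen.

M1A is different, because the ATG in the NcoI site is the initiator and there is no upstream tag to supply another. An alanine codon won't initiate usefully. The internal start can still produce gp11, but that lacks the ATPase domain and cannot replace gp1.

M13 also needs F pili, so I'd confirm that this M15 stock carries F. Otherwise even the wild-type control will be blank.

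With a susceptible host, I expect roughly wild-type counts only on the wild-type, Y4A and F5A plates. K14A and M1A will resemble the no-plasmid control, with just rare revertant or recombinant plaques. K14A fails through loss of function, whereas M1A fails because full-length gp1 is never made, which says nothing about the methionine side chain.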